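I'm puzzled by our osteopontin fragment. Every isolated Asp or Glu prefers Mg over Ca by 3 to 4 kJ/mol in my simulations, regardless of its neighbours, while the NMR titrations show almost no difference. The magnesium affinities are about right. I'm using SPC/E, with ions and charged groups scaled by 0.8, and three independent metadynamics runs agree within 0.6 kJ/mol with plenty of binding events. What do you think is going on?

My best bet is that scaling by 0.8 makes your calcium–carboxylate interaction too weak. A constant offset across sites points to a shared parameter, the correct magnesium affinities point to calcium, and your sampling looks sound. I'd consider these causes in order:

- Calcium may need its own scaling factor. It keeps more of its charge than magnesium when coordinated by oxygen, so 0.8 for both can create a false preference of about the size you see.
- The calcium–oxygen contact distance may be too large. Scaling charges by 0.8 cuts the direct attraction to 64%, so radii usually need refitting. Check that your calcium parameters were made for this scaling factor and water model, and that the combination rules are right.
- Your bound region may omit a calcium state. Reintegrate with bidentate, monodentate and solvent-shared pairs included, using each ion's own boundaries.
- The NMR fit may blur a small difference, since neighbouring sites and ionic strength also move shifts. Revisit this if calcium passes the test below.

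The quickest discriminator is to run each ion with acetate using the same settings, and compare with measured association constants at matching ionic strength. If the offset reappears, try 0.85 for both calcium and acetate, keeping the box neutral and the magnesium system at 0.8. That value is an empirical starting point and may not transfer to peptides, so once acetate matches, rerun the fragment with the same scaling as an independent test.

If acetate still binds too weakly, reduce the pair-specific calcium–carboxylate oxygen sigma in steps of about 1% until it matches, leaving the calcium–water and magnesium terms alone. With either change, keep contact distances near 0.23 to 0.25 nm.

If no sensible adjustment works, try another published scaled-charge calcium model, or report differences between sites with the offset stated.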